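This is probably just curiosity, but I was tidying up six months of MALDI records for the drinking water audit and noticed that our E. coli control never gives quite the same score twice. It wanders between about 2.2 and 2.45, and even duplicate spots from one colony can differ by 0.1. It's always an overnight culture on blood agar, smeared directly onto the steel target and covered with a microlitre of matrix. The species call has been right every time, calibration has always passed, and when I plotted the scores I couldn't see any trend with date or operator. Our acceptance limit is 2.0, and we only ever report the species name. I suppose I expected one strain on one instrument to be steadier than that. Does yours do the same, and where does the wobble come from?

That much wobble is normal for direct smears, and nothing in your records suggests a problem. Scores of 2.2 to 2.45, with duplicates differing by 0.1, are what I'd expect from a healthy instrument in any lab.

The score measures how closely one freshly acquired spectrum matches a library entry, so it reflects the individual spot as well as the strain. The variation comes mainly from these sources:

1. Smear thickness is never quite the same. That changes the ratio of cells to matrix and how much protein is extracted, and it probably explains most of the difference between duplicates.
2. The matrix crystallises unevenly. The laser samples different patches each time, so weak peaks move above or below the detection threshold and the peak list changes slightly.
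3. The culture varies a little. An overnight plate might be 16 or 24 hours old, and the edge of a colony is younger than its centre, which shifts relative peak intensities.

Your species call is always right, calibration passes, there's no trend with date or operator, and your lowest score is comfortably above 2.0. I wouldn't change the method. A formic acid extraction might tighten the scores, but it would add work without altering anything you report. It would only be worth investigating if scores drifted steadily downwards or began sitting near the limit.

Keep the plot for the audit, since it's good evidence of six months of stable performance.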